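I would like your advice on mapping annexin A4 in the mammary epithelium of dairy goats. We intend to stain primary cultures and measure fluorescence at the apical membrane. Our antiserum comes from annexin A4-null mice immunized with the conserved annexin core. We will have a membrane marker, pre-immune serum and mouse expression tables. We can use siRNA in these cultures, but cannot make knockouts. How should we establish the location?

The usual approach is to trust a knockout-raised serum and show marker overlap, but another annexin on the same membrane could give the same picture. Self-tolerance is no guarantee: anti-GGA3 serum from null mice recognizes GGA1, which they make, on denaturing blots. Whether annexins or fixed cells behave likewise needs testing in your cultures.

Set the mouse tables aside. Blot your goat cells beside an A4-rich tissue, probing each annexin with purified standards for comparison. Where A4 is scarce, a relative could supply almost all the fluorescence. Assign the serum's bands using knockout mouse tissues where available.

Then stain control and A4-knockdown goat cells identically, even if the blot shows one band. Confirm by blotting that A4 falls and the other annexins don't, since losing a cross-reacting relative would also dim the image. Knockdown leaves some protein, so residual staining is ambiguous.

Call A4 apical only if that signal disappears with its paralogs intact. Otherwise, report apical labeling by the serum and name the expressed annexins as possible sources.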